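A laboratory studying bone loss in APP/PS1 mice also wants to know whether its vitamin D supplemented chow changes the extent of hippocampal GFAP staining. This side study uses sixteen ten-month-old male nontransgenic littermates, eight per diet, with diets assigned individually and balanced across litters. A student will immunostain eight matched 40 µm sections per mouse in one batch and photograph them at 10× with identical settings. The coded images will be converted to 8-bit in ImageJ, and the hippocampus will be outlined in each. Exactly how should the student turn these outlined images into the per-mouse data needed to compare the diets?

We want the extent of staining, which points to the percentage of the outlined hippocampus that is GFAP positive. Counting cells would be unreliable where processes overlap through 40 µm at 10×, and mean intensity would mix coverage with staining strength and background.

We might worry about plaques, because clusters of reactive astrocytes would make coverage patchy. These mice are nontransgenic littermates, though, so there is no plaque-associated staining to handle separately. Normal hippocampal astrocytes express GFAP well, giving us a measurable signal. Section thickness will inflate projected coverage, but equally for both diets.

The threshold is the main choice. If we let an automatic method recalculate it for every image, the cutoff would move with the amount of staining and could absorb a true difference. Adjusting each image by eye adds its own noise. With one staining batch and identical imaging, a single fixed cutoff is justified, and coding lets us choose it without bias. The 8-bit conversion must preserve that comparability, since ImageJ scales higher-depth images according to their display range.

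Then we have to get the replication right. Eight sections improve our estimate for one animal, but diet was assigned to mice, so we have eight observations per group. Balancing across litters protects the comparison from family differences, and matched sections keep anatomical level from masquerading as a diet effect.

We can confidently use standard area fraction. Using the same 8-bit scaling throughout, choose one threshold that separates astrocytes from background on a sample of coded images, then apply it unchanged to all. Measure Area Fraction within each hippocampal outline and average the eight percentages for each mouse. Then decode and compare the eight mouse means per diet.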